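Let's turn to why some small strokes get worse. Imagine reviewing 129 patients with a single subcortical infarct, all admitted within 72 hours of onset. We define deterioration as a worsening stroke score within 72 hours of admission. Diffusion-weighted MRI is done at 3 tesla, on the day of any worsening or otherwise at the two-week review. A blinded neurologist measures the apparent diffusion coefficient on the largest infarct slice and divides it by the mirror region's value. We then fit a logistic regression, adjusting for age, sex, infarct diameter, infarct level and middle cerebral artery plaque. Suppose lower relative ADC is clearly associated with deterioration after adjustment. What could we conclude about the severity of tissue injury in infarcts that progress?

The apparent diffusion coefficient responds to how freely tissue water moves, which depends on an infarct's age as well as its severity. Cell swelling lowers it to a minimum over roughly the first one to four days. Vasogenic oedema and membrane breakdown then raise it, typically through normal values at around one to two weeks, sometimes later in white matter. Dividing by the mirror region does not remove this time course.

Here the outcome determines the scan date. Patients who deteriorate are imaged within about six days of onset, near the minimum, while stable patients are imaged at about two weeks. If both groups had identical injuries, relative ADC might be roughly 0.5 to 0.7 in the first and 0.8 to 1.0 in the second. That gap is probably larger than any true severity difference, and could produce the entire association.

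None of the listed covariates accounts for it. Adding time from onset would not rescue the model, because the groups' scan times do not overlap, and excluding scans beyond 72 hours would remove every stable patient. Imaging after worsening also means that low ADC could reflect fresh extension of the infarct, making it a consequence of progression.

Nothing can therefore be concluded about whether progressing infarcts are more severely injured. The likeliest reading is that younger infarcts have been compared with older ones. Testing the hypothesis requires imaging everyone at admission, before any worsening, within a similar interval from onset, and relating that baseline ADC to subsequent deterioration.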